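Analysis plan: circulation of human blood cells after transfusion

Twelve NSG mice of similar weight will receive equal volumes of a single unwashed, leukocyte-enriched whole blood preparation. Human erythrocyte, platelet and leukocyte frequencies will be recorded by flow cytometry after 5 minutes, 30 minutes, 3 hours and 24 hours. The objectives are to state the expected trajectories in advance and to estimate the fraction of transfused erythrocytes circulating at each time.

A quick analysis would equate the 5-minute sample with the full dose, overstate survival, and then dismiss values above 100% as errors. Sequestration is already under way by that sample, which places it in the trough for this product.

We therefore predict that normalized erythrocytes will show no opening decline, exceed baseline at 3 hours, and be scarce at 24 hours. Platelets should also rise, and leukocytes may increase severalfold by 30 minutes. Only the direction is prespecified, because supporting data are sparse and the mechanism is unproven.

Each inoculum will contain about 20 µl of washed mouse erythrocytes with verified fluorescence. The primary outcome will be recovery, defined as the sample's ratio of human erythrocytes to tracer divided by the inoculum's ratio. Raw and baseline-relative frequencies will accompany it, and none will be capped or excluded for exceeding baseline.

A preliminary run, sampled at short intervals from 1 minute, will establish when the minimum occurs. Increases will be interpreted as probable reentry of human cells only where the tracer remains stable.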